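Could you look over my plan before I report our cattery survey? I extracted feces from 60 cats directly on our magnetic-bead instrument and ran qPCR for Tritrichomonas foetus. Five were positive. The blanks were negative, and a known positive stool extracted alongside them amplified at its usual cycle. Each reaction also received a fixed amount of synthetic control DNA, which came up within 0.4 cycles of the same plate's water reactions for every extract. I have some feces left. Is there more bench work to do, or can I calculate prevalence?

You can calculate it now. My usual concern with directly extracted cat feces is that inhibitors pass through the bead purification and turn weak positives into negatives. When that happens, washing 100 mg of feces in 2:1 chloroform:methanol and extracting the dried solids can recover several cycles.

Your synthetic control shows that it has not happened here. The relevant quantity is ΔCt, the control's Ct with extract minus its mean Ct with water on that plate. Values above 1 indicate inhibition, and all of yours are within 0.4. The positive stool also supports the extraction having worked. A wash would add hazardous handling with little to gain.

I would proceed as follows.

1. Keep the existing extracts and review the curves against your normal acceptance criteria.
2. Report five of 60 cats, or 8.3%, as PCR-positive, with a binomial confidence interval.
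3. State that one specimen per cat can miss intermittent shedding.
4. Retain the control in future batches, and reconsider cleanup if it starts arriving late.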